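Rapamycin recruitment is meant to bring a tagged protein to a membrane so that its effect there can be tested. I read that DAAM1 hardly budges despite having the right tag, probably because actin holds it, and so it can pass for inactive.

Calcium dyes are meant to report from the cytosol, but cultured locust neurons eject or sequester several of them, making responses look feeble. By different routes, both tools end up away from their workplace.

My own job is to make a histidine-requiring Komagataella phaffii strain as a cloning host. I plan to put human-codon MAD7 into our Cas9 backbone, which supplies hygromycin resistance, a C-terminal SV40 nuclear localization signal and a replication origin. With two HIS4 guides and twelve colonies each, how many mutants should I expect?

I too am assuming delivery, with a method borrowed from another cargo. Whatever fails to arrive will seem not to work. Here SV40 is the tag and the nucleus the destination, so an empty screen could make me reject good guides.

I should expect few mutants, possibly none. MAD7 with SV40 typically disrupts only a few percent at GUT1 in this yeast, perhaps because import is poor or, conversely, because too much nuclear enzyme is toxic, and I suspect HIS4 will fare similarly. With no known tether to dissolve, I'll change the tag: one C-terminal signal from the host's Set7 protein can improve editing over tenfold. I'll compare both signals across several human-codon genes at GUT1, since host recoding can eliminate editing, then take the winner to HIS4.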